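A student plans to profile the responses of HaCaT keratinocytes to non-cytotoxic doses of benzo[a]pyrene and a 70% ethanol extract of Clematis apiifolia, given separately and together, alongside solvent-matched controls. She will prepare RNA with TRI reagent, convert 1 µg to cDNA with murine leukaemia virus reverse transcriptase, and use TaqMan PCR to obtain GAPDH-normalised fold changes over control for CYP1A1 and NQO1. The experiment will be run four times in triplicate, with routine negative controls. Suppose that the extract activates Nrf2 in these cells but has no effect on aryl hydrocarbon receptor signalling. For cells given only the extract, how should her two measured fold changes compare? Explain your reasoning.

The two transcripts report largely different pathways. NQO1 has an antioxidant response element through which Nrf2 directly increases transcription. CYP1A1 induction depends mainly on the aryl hydrocarbon receptor binding xenobiotic response elements. Although that receptor can also contribute to NQO1 expression, Nrf2 does not need it to induce the gene, and both pathways function in HaCaT cells.

If the fold changes came out wrong despite clean negative controls, the step to revisit would be normalisation, because those controls cannot reveal a treatment effect on GAPDH. A halving of GAPDH mRNA would make unchanged CYP1A1 appear doubled, while hiding a threefold NQO1 induction would require GAPDH to triple. Shifts that large are unlikely at a non-cytotoxic dose, and with a fixed 1 µg of RNA they would show up as a consistent change of a cycle or more in raw GAPDH Ct. Moreover, both targets share the same denominator, so a GAPDH shift would rescale them equally without changing their order.

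Another possibility is that basal CYP1A1 expression is low enough to give late, variable Ct values and hence a noisy ratio. This could move individual estimates either side of one, but it is unlikely to imitate consistent induction across four experiments. If the transcript were undetectable, it should be reported that way, without a fold change.

With extract alone, the NQO1 fold change should therefore be clearly above one, while the CYP1A1 fold change should stay near one. The size of the NQO1 increase will depend on dose and exposure time, but it should be the larger of the two.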